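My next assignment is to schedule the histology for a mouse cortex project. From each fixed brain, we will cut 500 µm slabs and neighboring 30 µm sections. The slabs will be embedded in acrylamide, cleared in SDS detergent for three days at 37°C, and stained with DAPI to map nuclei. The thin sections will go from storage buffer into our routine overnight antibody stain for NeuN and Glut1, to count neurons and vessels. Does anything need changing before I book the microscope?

An antibody image forms when antibodies travel into tissue and bind their targets, so I need to think about what each piece goes through before staining. In acrylamide-embedded 500 µm mouse cortex, three days in SDS at 37°C leaves 18-hour NeuN and Glut1 stains shallower than two days does. Not every lab sees the same pattern, which is why anyone putting antibodies on such slabs should start at two days and compare brightness and depth across clearing times.

This project has both three-day clearing and those two antibodies, but they never meet. The antibodies go on thin sections taken straight from buffer. Whether long clearing harms binding sites or slows antibody entry, it can do neither to tissue that never enters the detergent.

The slabs do get the full three days, but they receive only DAPI, and that nuclear dye looks unchanged by the third day in this preparation.

I will keep both procedures as written and book the microscope.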